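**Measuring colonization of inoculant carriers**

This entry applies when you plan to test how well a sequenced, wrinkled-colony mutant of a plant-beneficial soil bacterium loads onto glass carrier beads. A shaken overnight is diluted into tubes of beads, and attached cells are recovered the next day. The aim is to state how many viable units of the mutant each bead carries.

1. **Score colony types in both the starter culture and the bead harvest.** A plain total credits every colony to the mutant, yet shaken wrinkly *Pseudomonas fluorescens wspF* cultures can yield approximately one-third smooth colonies. That rests on bench observation of a lone clone of undetermined initial purity. For other organisms, consider purity unknown until plated.
2. **Disperse, dilute and plate three independent starters at inoculation.** This shows what the beads receive. Choose an agar that displays the wrinkling clearly.
3. **After 24 hours, vortex a bead from each tube in phosphate-buffered saline for 2 minutes and plate dilutions.** The harvest needs its own scoring because selection for attachment does not ensure purity.
4. **Convert each type's count separately.** Colony-forming units per bead equal colonies × dilution factor × harvest volume ÷ plated volume. Pooling the types would conceal a mixture.
5. **Enter wrinkled and total values for both stages in the carrier record.** Quote the wrinkled count as the mutant's loading, with the total beside it.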